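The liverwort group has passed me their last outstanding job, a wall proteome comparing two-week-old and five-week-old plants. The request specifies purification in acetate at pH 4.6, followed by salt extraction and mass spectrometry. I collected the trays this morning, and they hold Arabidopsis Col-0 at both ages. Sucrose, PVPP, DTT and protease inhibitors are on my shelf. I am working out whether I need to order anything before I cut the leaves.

Most people would reach for the standard acetate and sucrose preparation, and I can see no reason to do otherwise.

I did pause over who sent the request. Their usual plant, Marchantia, can yield nearly black extracts at this pH even with DTT present, especially when mature. Wall-retained phenolics and plentiful oxidizing enzymes are the suspected reasons. For thalli I would order TCEP, which stays effective in acid, and have it at 10 mM beside 20 mM DTT and PVPP before homogenizing. Waiting to clean up by gel filtration would be too late.

These trays contain Arabidopsis, though, and the standard preparation already suits its leaves. Being five weeks old doesn't give them a liverwort's chemistry, so I have nothing to order.

I'll treat both ages identically, with cold blending, spins through increasing sucrose, and a thorough rinse on mesh. After powdering and freeze-drying the walls, I'll do two extractions in 0.2 M calcium chloride and two in 2 M lithium chloride. Then I'll desalt each pool and run my customary gel.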